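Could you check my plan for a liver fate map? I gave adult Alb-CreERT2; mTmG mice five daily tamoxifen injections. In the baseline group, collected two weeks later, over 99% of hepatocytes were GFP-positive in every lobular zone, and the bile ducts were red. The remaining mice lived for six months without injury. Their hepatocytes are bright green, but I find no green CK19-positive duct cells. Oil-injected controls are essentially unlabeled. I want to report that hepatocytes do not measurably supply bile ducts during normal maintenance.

Your reading is sound, and you can proceed with mTmG. A blank compartment becomes misleading when limited Cre activity recombines the reporter in only a small share of the starting population. Real descendants can then go unmarked, and a more sensitive reporter may reveal them. Your baseline shows that virtually every hepatocyte was labeled, including those beside the portal tracts. Another reporter would have almost nothing left to mark, so there is no reason to breed one in.

Finish with the usual quantification. Sample portal tracts from several lobes in each mouse, and score CK19-positive cells in confocal stacks with a nuclear stain. Inspect individual planes so that a neighboring hepatocyte's green membrane is not assigned to a duct cell. For each animal, divide GFP-positive duct cells by all duct cells examined, and present those counts alongside the baseline labeling and oil controls.

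If the counts agree with your first look, write that hepatocytes made no detectable contribution to bile ducts over six months. Keep that conclusion to uninjured adult liver.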